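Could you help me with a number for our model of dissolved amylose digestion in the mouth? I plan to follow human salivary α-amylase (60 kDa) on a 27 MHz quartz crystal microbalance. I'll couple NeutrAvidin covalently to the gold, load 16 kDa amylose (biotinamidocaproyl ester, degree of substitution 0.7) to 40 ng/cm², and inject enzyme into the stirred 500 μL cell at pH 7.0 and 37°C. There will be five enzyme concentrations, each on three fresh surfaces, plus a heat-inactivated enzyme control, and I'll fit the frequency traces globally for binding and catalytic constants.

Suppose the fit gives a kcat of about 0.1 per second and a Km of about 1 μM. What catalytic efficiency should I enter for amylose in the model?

Dividing your constants gives 10⁵ M⁻¹ s⁻¹, but consider which substrate that describes. A degree of substitution of 0.7 conventionally means 0.7 groups per glucose, so your chain of roughly 100 residues carries about 70 bulky biotin esters. Salivary amylase needs about five or more consecutive glucoses to sit in its cleft, making contacts through their hydroxyls. With random substitution, roughly 45% of residues remain untouched, leaving only about 2% of five-residue stretches unmodified. If your figure instead means 0.7 biotins per chain, this concern largely disappears, so check the definition.

NeutrAvidin adds to the problem by pinning each chain at several points and covering nearby sites. A cut between two anchors releases no mass, so the balance misses it. Your heat-inactivated control and fresh surfaces would reveal neither effect, and the global fit could still look excellent.

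The fitted value itself suggests a large distortion. Salivary amylase turns over dissolved starch chains at roughly hundreds per second, about a thousand times your kcat. A low surface Km may partly offset that in the ratio, but there is no reason for it to compensate accurately.

I wouldn't enter 10⁵ M⁻¹ s⁻¹, which describes mass release from a modified, tethered film and probably understates digestion substantially. Measure initial rates on unmodified dissolved amylose with a reducing-end assay at pH 7.0 and 37°C, with chloride and calcium present. As a rough placeholder, a few hundred per second and a Km near 1 mg/mL give a few hundred mL mg⁻¹ s⁻¹, or 10⁶ to 10⁷ M⁻¹ s⁻¹ for 16 kDa chains.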